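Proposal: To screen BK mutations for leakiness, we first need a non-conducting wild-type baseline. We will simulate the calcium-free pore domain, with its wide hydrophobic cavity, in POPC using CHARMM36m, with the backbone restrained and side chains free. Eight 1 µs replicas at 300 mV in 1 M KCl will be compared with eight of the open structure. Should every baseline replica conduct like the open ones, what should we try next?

Review: Poor sampling is the usual suspect, but agreement across eight microsecond runs would be hard to blame on counting noise. I would look at the decision to fix a shape while measuring something sensitive to small changes in it. A model cannot show behaviour that depends on a motion it is forbidden to make.

In calcium-free BK, that motion is a slight drawing together of the inner helices, which turns hydrophobic side chains inward and expels water. Free side chains cannot accomplish it alone. Your baseline would stay wet and conduct, leaving a leaky mutant nothing to stand out against.

Backbone restraints during production can make a closed channel look open, so removing them comes next. Keep them for about 50 ns while the cavity fills, then run at least 200 ns with no protein restraints or voltage, until water count and helix spacing level off. Start your eight replicas, unrestrained, from there, and treat the open structure and every mutant identically. Accept the baseline when its hydration and current both lie well below the open control's, expecting roughly a tenth of the current.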